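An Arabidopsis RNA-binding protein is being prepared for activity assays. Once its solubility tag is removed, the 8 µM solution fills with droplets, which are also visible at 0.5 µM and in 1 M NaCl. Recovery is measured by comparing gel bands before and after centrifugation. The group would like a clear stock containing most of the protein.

Screen pH-adjusted arginine, from 0 to 750 mM, within an hour of droplets forming. The reason is that a spin leaves only dissolved protein, so recovery is approximately solubility divided by total concentration. With solubility below 0.5 µM, fourfold dilution recovers under a quarter. Solubility must therefore rise, and salt has failed. Arginine dissolves some salt-resistant condensates, with less needed before they age. Keep the lowest dose at which supernatant and unspun bands nearly match, in every later buffer. The evidence comes from a few yeast proteins, so verify recovery and activity.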